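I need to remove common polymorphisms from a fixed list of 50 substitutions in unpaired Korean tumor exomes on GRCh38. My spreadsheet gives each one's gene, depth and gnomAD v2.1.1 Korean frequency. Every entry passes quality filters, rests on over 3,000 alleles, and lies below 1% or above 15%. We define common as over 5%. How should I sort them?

Ancestry mismatch is the familiar concern, but your frequencies are Korean already.

Sorting by an older reference can also fail when it has no record of something and the blank is read as rarity. With this release, some very common alleles slip through that way, which is why whole-exome filtering calls for current exome, genome and local resources combined.

Your list has no blanks, however. Each variant has a sound measurement, far enough from 5% that sampling error won't move it across. Use the column you have, remove those above the cutoff, and describe the rest as uncommon in Koreans. This job needs no new annotation.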